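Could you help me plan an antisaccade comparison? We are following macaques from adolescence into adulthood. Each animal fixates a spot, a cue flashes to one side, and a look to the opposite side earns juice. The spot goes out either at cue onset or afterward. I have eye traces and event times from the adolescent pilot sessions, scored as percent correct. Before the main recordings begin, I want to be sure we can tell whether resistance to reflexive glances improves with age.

Your spot never goes out before the cue, so nearly all saccades will start more than 150 ms after cue onset. In macaques, the cue captures gaze most strongly near 100 ms. Your percentage largely misses that moment and blends the remaining capture with rule lapses and response timing.

1. Change the timing first. After about 1,000 ms of fixation, extinguish the spot as the go signal, allowing movement even before the cue. Flash the cue for 100 ms, unpredictably mixing 100 ms gaps and occasional 200 ms gaps with your existing trials.
2. Compute raw processing time (rPT) as saccade onset minus cue onset. Pilot until it covers 0–300 ms, especially 70–170 ms, and sample later if accuracy is still rising.
3. Train to stable performance at each age, since practice can resemble maturation. Collect several thousand trials per animal and age, keeping fast guesses.
4. Score first saccades within 45° of the goal as correct and within 45° of the cue as errors. Report other directions separately.
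5. Pool timing conditions and plot correct / (correct + errors) against rPT in sliding 20–40 ms bins for each animal and age. Fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.
6. Compare recovery time, where the rising curve reaches 75%, as your primary score. Measure capture as the mean of max(0, 0.5 − accuracy) over a fixed early window. Measure lapses as one minus accuracy on each curve's own plateau.
7. Bootstrap trials for confidence intervals, check agreement across animals, and repeat with other angular windows.

Results are mixed across labs, so confirm that your curves start near chance and show a well-sampled dip. If short rPTs remain scarce, report only the plateau.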